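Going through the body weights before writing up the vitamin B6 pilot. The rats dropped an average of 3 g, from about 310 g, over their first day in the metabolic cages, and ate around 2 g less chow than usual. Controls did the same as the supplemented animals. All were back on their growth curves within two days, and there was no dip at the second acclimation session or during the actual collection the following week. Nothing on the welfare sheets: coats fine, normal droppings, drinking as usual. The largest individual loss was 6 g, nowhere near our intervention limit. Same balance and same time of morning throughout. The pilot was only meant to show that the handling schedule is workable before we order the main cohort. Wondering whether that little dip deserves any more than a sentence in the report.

No, a sentence is enough. A 1% dip with slightly lower food intake is a normal response to a first day in metabolic cages, and its absence later shows that your acclimation worked.

You could write: "Control and supplemented rats showed a similar transient weight loss on first exposure to the metabolic cages (mean 3 g, about 1%; maximum 6 g) and ate about 2 g less chow, with recovery within two days and no recurrence at the second acclimation session or during collection." Keep both acclimation sessions for the main cohort.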